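Toluidine Blue O is used to reveal pectin in plant cell walls. Leaf hairs battered with beads take up its colour within minutes, while gently isolated hairs stay pale until later, probably because their walls are less permeable.

Fluorescent stains used to measure biofilms can similarly mark only the rind of a cluster, again probably through limited penetration, so that multiplying bacteria go uncounted. Both methods register only as much of the target as the reagent can reach.

**Worked case**

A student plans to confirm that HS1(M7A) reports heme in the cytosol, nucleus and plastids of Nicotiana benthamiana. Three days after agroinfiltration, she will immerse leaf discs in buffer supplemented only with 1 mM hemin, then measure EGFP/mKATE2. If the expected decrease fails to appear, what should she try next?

Her hemin, like the dyes, must work inward through intact material, and any sensor beyond its reach will seem defective. Baths lacking surfactant can yield no response even in the cytosol, probably for want of uptake, although the record across laboratories is mixed.

Whereas the hairs need only longer staining, she should change reagents and alter heme synthesis itself. A 24-hour dark incubation with 0.5–2 mM 5-aminolevulinic acid raises heme and lowers the ratio. Gabaculine, at 125–500 µM for 24 hours, does the reverse. Cytosol, plastids and mitochondria respond, but nuclei are too unresponsive for validation. She should include mocks and repeat hemin alongside, to check whether it alone fails.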